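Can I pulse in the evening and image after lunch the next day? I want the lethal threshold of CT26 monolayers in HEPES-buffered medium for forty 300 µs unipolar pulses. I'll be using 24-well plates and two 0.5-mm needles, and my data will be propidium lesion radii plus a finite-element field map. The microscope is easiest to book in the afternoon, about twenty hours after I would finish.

**Best answer:** Propidium lesions in carcinoma monolayers are widest 2–4 hours after pulsing, and over the rest of the day they either narrow or stay put. A narrower lesion maps to a higher field, so your twenty-hour delay could raise the apparent threshold. Pulse in the late morning instead.

Your pulses will also make that thin cathode fizz, which the map doesn't account for. Widening it to 1.2 mm stops this. Keep the 0.5-mm anode, use hollow stainless steel for both, space the centers at 2.2 mm, and rerun the map at 1 V. Stain with 75 µM propidium and take the radius from the anode center, perpendicular to the electrode pair. Then threshold = mapped field at that radius × applied voltage.

Not every lab gets the same outcome, so try both cathodes while looking for gas, and leave some replicates for 24 hours. If their lesions are smaller, verify early death another way, as some stained cells could be resealing. Unless they turn out larger, book the microscope for three hours after pulsing.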